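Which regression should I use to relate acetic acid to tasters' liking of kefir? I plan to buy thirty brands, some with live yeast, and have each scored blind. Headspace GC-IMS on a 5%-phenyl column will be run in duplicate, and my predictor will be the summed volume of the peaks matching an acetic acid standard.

Best answer: Your predictor gets its name purely from where its signals fall. When other constituents share those positions, a model assigns their effects to the named compound, and a good fit won't expose the mistake.

Fruity ethyl acetate and buttery diacetyl can jointly mimic three acetic acid peaks, while the acid can escape detection at 700 mg/L. You might conclude that people like vinegar notes when they really like butter.

Labs disagree on the overlap, so test your setup before fitting anything. Run each of the three standards, plus ethanol. Assay the acid independently, then see whether low-yeast brands with equal or higher acid show the same peaks. If they don't, regress liking on the assay values, and tentatively rename only the peaks that match your aroma standards. Where diacetyl and the acid coincide, try a polar column or a drift tube around 120 °C before treating them as separate predictors.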